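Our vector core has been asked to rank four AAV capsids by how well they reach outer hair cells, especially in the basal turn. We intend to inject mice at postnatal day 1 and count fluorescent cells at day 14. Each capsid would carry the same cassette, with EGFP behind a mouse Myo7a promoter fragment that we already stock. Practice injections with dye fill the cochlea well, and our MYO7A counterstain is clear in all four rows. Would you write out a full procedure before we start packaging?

Swap the promoter before you package anything. A cell turns green only if the vector enters it and the promoter works there. The standard Myo7a fragment follows the canonical isoform, which is abundant in inner hair cells, modest in apical outer hair cells and essentially absent from basal ones. Your counterstain hides this because it recognizes several isoforms. Viral versions of the promoter give inconsistent outer hair cell expression, so an excellent capsid could look like a failure.

1. Write down the target as outer hair cells, with priority on the basal turn, at day 14.
2. Map your stock fragment against the annotated Myo7a transcripts. If it comes from around the first exon, it is the canonical promoter. Check any other candidate gene for alternative starts too.
3. Package CAG, EGFP and polyA in all four capsids. Ranking delivery does not require a hair cell promoter. If you need more restricted expression, insert a loxP-flanked stop before EGFP, confirm that the cassette fits in AAV, and inject Atoh1-Cre or Gfi1-Cre pups. Pou4f3 or Myo15 elements are also candidates, subject to their own reporter tests.
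4. Check that any driver you choose is active well before harvest. Myo15-Cre begins around day 4 and prestin drivers also begin after birth, which matters if you add a neonatal time point.
5. Inject matched doses and volumes, and keep uninjected animals to set the background threshold.
6. At day 14, stain for MYO6 and image apical, middle and basal turns without changing settings.
7. Score inner and outer hair cells separately in each turn. Calculate the fraction that are green and divide EGFP intensity by MYO6 intensity, which holds steady along the cochlea.
8. Rank the capsids on the outer hair cell values, however bright the inner row looks.

Basal outer hair cells probably get their MYO7A from a shorter isoform starting about 10 kb downstream. That is an inference, so do not treat the downstream region as a ready replacement promoter.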